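What else leaves when you discard an unwanted layer? Lipid analysts remove fat by shaking extracts with hexane and aqueous methanol. Ceramides, a weakly polar class of lipid, partly follow the fat into the hexane waste, so the tissue appears poorer in them than it is. Any separation can undercount a target whose destination is merely assumed.

Consider a case in medium development.

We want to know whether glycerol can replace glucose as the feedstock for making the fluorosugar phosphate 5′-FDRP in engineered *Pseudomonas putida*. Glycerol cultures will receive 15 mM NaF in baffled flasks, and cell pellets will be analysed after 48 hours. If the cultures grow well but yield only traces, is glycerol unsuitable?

Harvesting also divides a sample in two, and whatever enters the rejected part vanishes from the result. The supernatant corresponds to the hexane, and losing product there could disqualify a useful feedstock.

Solvent behaviour cannot tell us how cells distribute a metabolite, however. It is a particular fact that fluoride-fed *P. putida* accumulates this charged product mainly in the medium. Fluoride-associated membrane damage, invisible in growth curves, may be responsible, as may export. Run both feedstocks side by side, and measure medium, wash and pellet for each. Multiply concentration by volume, divide by recovery, and compare the summed amounts per unit of dry cell weight.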